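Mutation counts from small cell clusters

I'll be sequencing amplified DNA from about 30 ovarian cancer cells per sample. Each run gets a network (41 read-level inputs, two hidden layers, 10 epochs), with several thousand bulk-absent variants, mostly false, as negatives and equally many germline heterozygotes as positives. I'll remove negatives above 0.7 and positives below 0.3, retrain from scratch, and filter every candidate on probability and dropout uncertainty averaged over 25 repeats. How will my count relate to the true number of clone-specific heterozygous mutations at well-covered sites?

Your negative label does a second job, because it marks real clone-specific mutations as artefacts along with the errors. Whether the network then discards them depends on their share and on its ability to memorise them. In read-level features, a heterozygous mutation carried throughout the cluster should resemble your germline positives. If 10% of the negatives are real, that region of feature space holds about ten positive labels for each wrong negative, giving a score of roughly 0.9. The real share would need to approach 40% to pull that down to 0.7. A modest network trained for ten epochs has little opportunity to memorise individual exceptions, so pruning should remove most wrong labels, and restarting clears their influence. Because you then score every candidate, those mutations are recovered.

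The positive label also teaches the network what allele balance to expect. Germline sites pass through the same lysis, amplification and copy-number changes, which makes them a good model for mutations shared by the cluster. Mutations in only a few cells, or on one copy of a highly amplified region, will be recovered less well, but ordinary clonal heterozygotes should be well represented.

Lysis and amplification also create variants through base damage and copying errors. With roughly 60 starting copies of a diploid locus, an error on one strand usually stays far below heterozygous frequency. Occasional overamplified errors can pass, and dropout uncertainty won't flag those that look convincing. Each 0.1% passing adds several calls, which matters chiefly if the true count is itself a handful.

I'd expect your count to track the true number reasonably closely, usually somewhat below it because the filters sacrifice borderline real calls, with a small false-positive floor. Wholesale loss from the wrong labels is unlikely. Pass held-out, unpruned germline heterozygotes through both final filters to estimate the shortfall in each run.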